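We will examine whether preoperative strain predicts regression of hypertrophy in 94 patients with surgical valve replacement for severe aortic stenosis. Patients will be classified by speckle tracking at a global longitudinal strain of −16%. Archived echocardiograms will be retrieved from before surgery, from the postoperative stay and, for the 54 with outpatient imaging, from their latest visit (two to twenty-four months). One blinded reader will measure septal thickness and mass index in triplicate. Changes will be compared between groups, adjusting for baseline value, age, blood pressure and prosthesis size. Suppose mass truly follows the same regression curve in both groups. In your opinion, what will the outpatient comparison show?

Let's draw one curve, falling steeply over the first months and flattening after about a year, and ask how we could get a false difference from it. Blinding and triplicates cannot see scan timing. If one group were typically scanned at three months and the other at eighteen, we might manufacture a gap of roughly 10 to 20 g/m². But that needs follow-up to depend strongly on strain group, and nothing here suggests it does. Otherwise, the wide window mainly adds scatter.

We could also be misled by adjusting for a noisy baseline when the impaired-strain group starts heavier. With a 30 g/m² starting gap and reasonable reliability, the residual bias would be roughly 3 to 5 g/m². That is small beside a likely confidence interval of roughly ±15 g/m² with 54 patients.

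So we should expect mass index and septal thickness to fall in both groups, most likely with no significant adjusted difference between them. We should compare scan intervals by group and add time since surgery as a curved term, which costs little and improves precision. The interval will still be too wide to prove equivalence.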